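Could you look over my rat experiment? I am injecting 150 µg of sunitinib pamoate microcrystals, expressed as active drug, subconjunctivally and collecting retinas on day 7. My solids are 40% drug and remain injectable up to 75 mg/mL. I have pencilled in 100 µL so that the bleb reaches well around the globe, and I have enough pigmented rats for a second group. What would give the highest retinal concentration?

Make your lead group 5 µL, which is 150 µg divided by the 30 µg/µL of drug your thickest suspension carries. I would provisionally expect it to beat 100 µL by threefold or more. Reaching around the globe gains scleral contact, but probably also exposes the depot to more vessels and lymphatics that carry drug away.

Use a microsyringe, confirm the expelled dose, inject posteriorly and note any backflow. Give your second group identical solids in 100 µL. That comparison matters, because existing data are sparse and the clearance explanation is untested.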